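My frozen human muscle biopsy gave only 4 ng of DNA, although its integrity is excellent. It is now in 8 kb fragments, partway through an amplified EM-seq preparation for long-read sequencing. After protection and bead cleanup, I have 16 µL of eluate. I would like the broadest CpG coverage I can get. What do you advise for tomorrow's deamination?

Concentrate the whole eluate to 6.6 µL so that 13.4 µL formamide brings it to roughly 67%. Denature for 10 minutes at 80 °C, snap-cool, and build the 100 µL APOBEC reaction directly on that mixture. The enzyme needs no formamide removal.

This should yield more library than the default 85 °C with 20% formamide, probably by sparing long strands from breaks that PCR cannot repair. Broader coverage is likely but less firmly established. You can verify it by preparing practice DNA both ways with matching cycles and sequencing depth.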